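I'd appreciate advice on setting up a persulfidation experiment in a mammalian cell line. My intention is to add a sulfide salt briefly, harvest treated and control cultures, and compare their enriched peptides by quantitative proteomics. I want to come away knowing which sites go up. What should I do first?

First run a small trial in your own cells and assay, comparing vehicle, the salt, and Na₂S₄ as a positive control. Adding sulfide doesn't guarantee induction. In HEK293 cells, 30 minutes at 200 μM measurably increases almost no sites, although polysulfide increases nearly every quantified one. Findings vary between labs, and nobody knows why: salts do raise total persulfidation in several other cell types treated for 1 to 24 hours. If both donors fail, troubleshoot the assay. If only polysulfide works, try other sulfide doses and times. If the salt works, proceed.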